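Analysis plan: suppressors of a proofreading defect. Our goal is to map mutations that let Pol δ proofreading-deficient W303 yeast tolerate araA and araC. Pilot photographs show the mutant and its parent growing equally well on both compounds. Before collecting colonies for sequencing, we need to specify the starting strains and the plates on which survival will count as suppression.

Both strains will receive human adenosine kinase (ADK) and deoxycytidine kinase (DCK), because poor initial phosphorylation is what chiefly protects yeast from these compounds. Selection will use defined medium without thiamine, adenine, uracil or leucine, with strains made prototrophic accordingly. Native import is adequate there, so a transporter-plus-DCK design would waste a gene and risk weak araA activation. We will select at doses that inhibit the engineered mutant while sparing the engineered parent. Survivors will be checked for intact, expressed kinases before mapping, since losing activation would imitate suppression.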